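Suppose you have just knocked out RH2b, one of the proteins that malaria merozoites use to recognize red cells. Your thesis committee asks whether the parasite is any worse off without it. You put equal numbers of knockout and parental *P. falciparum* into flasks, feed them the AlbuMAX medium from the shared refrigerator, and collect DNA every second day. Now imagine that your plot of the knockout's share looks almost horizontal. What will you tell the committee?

If you say that losing RH2b is harmless, you will have mistaken a result in one medium for a property of the gene. With an invasion ligand, a cost you can scarcely detect in AlbuMAX can be severalfold larger in human serum. We don't know why, and the evidence is too slim to predict RH2b's behavior, so you have to test it.

Divide your base medium. One half gets 0.5% AlbuMAX II, and the other gets 10% compatible serum from non-immune donors. Let each line settle into each medium for two cycles before the competitors meet. Now start replicate 1:1 mixtures of synchronized rings, on the same day and in the same red cells.

Measure the knockout's share, p, with a calibrated assay at the outset and for seven cycles. Plot ln[p/(1−p)] against cycle, leaving out unquantifiable points. The rate of decline is your cost. Test whether the two slopes differ, and confirm with a complemented line, new serum and new red cells. Then show your committee both costs, each labeled with its medium.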